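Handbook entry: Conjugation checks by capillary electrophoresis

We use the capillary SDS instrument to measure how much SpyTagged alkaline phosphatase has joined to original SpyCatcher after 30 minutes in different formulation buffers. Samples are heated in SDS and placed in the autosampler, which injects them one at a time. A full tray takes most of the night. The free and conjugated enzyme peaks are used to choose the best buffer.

Inject each sample immediately after denaturation unless you have validated the wait. Heating in SDS may not stop coupling for good, possibly because SpyCatcher refolds, so buffers late in the queue could look falsely superior.

1. Stagger reaction starts by the instrument's cycle time, so that each sample is ready when the capillary is free.
2. At 30 minutes, add SDS buffer, heat at 95 °C for five minutes, cool briefly, and inject. Separation keeps the partners apart.
3. Calculate coupling as 1 − U/U0, using the normalized free enzyme peak areas of the sample (U) and an equally loaded unreacted reference (U0).
4. Before queuing a tray, inject aliquots of an incomplete reaction fresh and after the longest wait at tray temperature. The evidence is limited and comes from gels, so overnight waits need their own test.
5. Also inject separately denatured, then combined, partners at both times, since any conjugate there formed after heating.
6. Allow queuing only if fresh and held values agree within replicate variation and that mixture shows negligible conjugate. Otherwise, queued results are upper bounds.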